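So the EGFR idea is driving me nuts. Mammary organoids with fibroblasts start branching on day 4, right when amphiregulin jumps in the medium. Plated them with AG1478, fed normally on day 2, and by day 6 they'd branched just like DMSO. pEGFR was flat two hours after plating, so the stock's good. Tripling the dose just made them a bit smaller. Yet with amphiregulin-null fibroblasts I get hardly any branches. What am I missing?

Most likely EGFR is no longer inhibited on day 4. If "fed normally" means plain medium, you removed the AG1478 on day 2, and it's reversible. Your two-hour blot only shows that it worked at plating, and tripling the dose wouldn't survive a medium change either.

1. Fix the timing first. Add your original dose fresh daily, comparing days 0 to 6, days 3 to 6, and DMSO. Do this even if the feed contained drug, since activity may fall over two days. The day 3 start is the cleaner test, because cells exposed from plating might adapt before amphiregulin rises. Check pEGFR and pERK on days 4 and 5, just before redosing, with your old schedule alongside.

2. If pEGFR persists despite fresh drug, inhibition is incomplete, perhaps through serum or matrix binding. Try erlotinib or gefitinib at around 1 µM.

3. If pEGFR stays flat and they still branch on both new schedules, the null fibroblasts may lack a second signal, such as FGF7 or FGF10. Add recombinant amphiregulin at about 100 ng/mL to null co-cultures from day 3, with and without inhibitor. Rescue that the inhibitor blocks supports your EGFR idea, while no rescue suggests a broader fibroblast defect.

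Score branches per organoid alongside size, so that slower growth doesn't pass for a specific branching block.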